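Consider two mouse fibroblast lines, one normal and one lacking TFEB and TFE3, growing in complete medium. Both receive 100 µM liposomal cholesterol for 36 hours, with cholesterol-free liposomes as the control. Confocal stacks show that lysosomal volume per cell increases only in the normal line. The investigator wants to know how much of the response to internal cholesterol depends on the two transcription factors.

A concentration C in the medium produces an internal load L, which produces a response R. In a simple linear case at fixed time, L = uC and R = sL, where u describes net accumulation and s describes sensitivity. Equal dosing therefore gives:

R(KO)/R(WT) = [u(KO)/u(WT)] × [s(KO)/s(WT)].

The question concerns s, yet a small u can erase the response by itself. This is plausible because the knockouts, even unstarved, can accumulate less dextran and no measurable liposomal cholesterol. Isolating s requires equal L, so C(KO) = C(WT) × u(WT)/u(KO). Half the accumulation would call for twice the concentration. Real uptake can saturate, so find the doses empirically.

1. Vary concentration and time in both lines, with corresponding vehicles and an extended knockout range.
2. Assay washed cells for total cholesterol per milligram of protein, and subtract the vehicle value to obtain L. Include early harvests to limit retention effects, and image labeled cargo to verify its lysosomal location.
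3. Assess pinocytosis with a brief pulse of pH-insensitive fluorescent dextran, using common settings that capture both lines between background and saturation.
4. Select doses yielding several shared values of L, changing concentration before duration. Test vehicle toxicity and preserve an equal-dose arm.
5. Measure L again alongside R, and fit R = genotype + L + genotype × L over the common range. A single curve favors delivery as the explanation, and distinct curves favor altered sensitivity.
6. With no common range, sensitivity cannot be compared. Deliver the cholesterol differently, or remove the factors acutely after loading.
7. Test whether the factors enter wild-type nuclei and induce their targets, as mediation predicts. Re-expression alone is ambiguous because it could repair u.

This procedure rests on reasoning rather than direct validation. Published findings on the uptake deficit also conflict, so establish its size in your cells.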